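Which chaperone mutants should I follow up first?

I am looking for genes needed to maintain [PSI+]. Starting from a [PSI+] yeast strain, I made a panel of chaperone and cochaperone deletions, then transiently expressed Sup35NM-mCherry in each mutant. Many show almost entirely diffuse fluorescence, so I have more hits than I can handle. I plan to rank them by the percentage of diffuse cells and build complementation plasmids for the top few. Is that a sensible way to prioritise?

Hold off on cloning, because those mutants may all still have the prion. Sup35NM-mCherry is mostly diffuse even in ordinary [PSI+] cells, probably because its breakdown products stay soluble and keep fluorescing. Your ranking could therefore have little to do with maintenance.

Rescreen with Sup35NM-TagRFP-T or Sup35NM-GFP. Include the undeleted [PSI+] parent and a [psi-][pin-] strain, with identical plasmid and induction. Use the briefest induction that produces obvious foci in the parent, and discard any run in which it has none. For each mutant, calculate cells with foci divided by fluorescent cells, listing rings and rods separately since they suggest fresh aggregation.

Your candidates are the mutants that fall towards the negative control. Check those for loss of SDS-resistant Sup35 by semi-denaturing agarose electrophoresis, and prioritise the ones where both assays agree. When you do test complementation, reintroduce the prion as well, since restoring a gene will not bring back a prion that has already been lost.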